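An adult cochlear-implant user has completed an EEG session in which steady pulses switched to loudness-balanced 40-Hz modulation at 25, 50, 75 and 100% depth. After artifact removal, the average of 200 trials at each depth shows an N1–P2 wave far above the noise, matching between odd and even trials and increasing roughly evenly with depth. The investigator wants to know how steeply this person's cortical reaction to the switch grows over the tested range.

A hasty verdict that implant change responses cannot support a growth curve would waste good data. Such fits fail when responses vanish below full depth, leaving mostly noise, and encoding must then be tested with a steady-state response shown to be neural. Here every depth has a reproducible wave, so ordinary fitting applies.

Each trial contains a time-locked response plus background EEG with standard deviation σ. Averaging N independent trials preserves the response and reduces the noise to σ/√N, about a fourteenth for 200 trials. Because all four peaks stand well above that remainder, their amplitudes can be written as Aᵢ = a + bdᵢ + eᵢ, where dᵢ is depth and eᵢ is a small error.

Equal trial counts and similar backgrounds justify equal weights. Minimizing Σ(Aᵢ − a − bdᵢ)² gives b = Σ(dᵢ − d̄)(Aᵢ − Ā)/Σ(dᵢ − d̄)² and a = Ā − bd̄, where bars denote means.

Report b with an interval obtained by resampling trials. It describes change-response growth between 25 and 100%, without establishing any threshold below that range.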